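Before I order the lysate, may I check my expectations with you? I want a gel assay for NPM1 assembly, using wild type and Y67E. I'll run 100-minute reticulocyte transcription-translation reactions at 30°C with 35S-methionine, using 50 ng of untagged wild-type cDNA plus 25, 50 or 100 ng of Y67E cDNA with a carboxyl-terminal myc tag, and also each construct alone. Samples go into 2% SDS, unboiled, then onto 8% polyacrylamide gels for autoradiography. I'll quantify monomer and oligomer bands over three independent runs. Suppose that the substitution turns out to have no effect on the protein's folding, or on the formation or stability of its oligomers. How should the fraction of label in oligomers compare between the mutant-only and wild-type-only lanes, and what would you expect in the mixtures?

Let me start with what the gel will see. NPM1 forms pentamers through its amino-terminal core, roughly the first 120 residues, and that core is stable enough for oligomers to survive SDS if you don't boil them. You should get monomer near 37 kDa and a much slower oligomer band.

Only the mutant has a tag, so could myc itself hinder assembly and make Y67E look defective? It would have to interfere with that core. But it is about ten residues at the opposite end of the protein, beyond a long flexible region and a separate carboxyl-terminal domain, and NPM1 assembles even with much larger fusions. I would expect it only to slow the monomer slightly, which helpfully lets you tell the two products apart.

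If the substitution is neutral too, the subunits should be interchangeable and mix freely as they are made. With similar expression, the mutant would supply roughly a third, a half and two thirds of the subunits across your series. Total label may rise with added DNA until the lysate saturates, so compare oligomer as a fraction of oligomer plus monomer within each lane.

At comparable protein yields, that fraction should be essentially the same in the mutant-only and wild-type-only lanes. The mixtures should assemble about as well, giving mixed oligomers in a slightly broadened or upshifted band, with no dose-dependent displacement of wild type into monomer.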